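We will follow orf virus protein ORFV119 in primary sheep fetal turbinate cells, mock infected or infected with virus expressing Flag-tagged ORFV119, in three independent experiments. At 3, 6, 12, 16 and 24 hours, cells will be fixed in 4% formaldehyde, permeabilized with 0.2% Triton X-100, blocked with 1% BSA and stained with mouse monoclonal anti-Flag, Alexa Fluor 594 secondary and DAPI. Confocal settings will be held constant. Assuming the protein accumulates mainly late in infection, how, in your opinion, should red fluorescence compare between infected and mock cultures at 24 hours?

The red signal depends on anti-Flag finding its epitope, which only the infected cultures can make. Formaldehyde fixation followed by Triton permeabilization is suitable for the Flag tag and gives the antibodies access to both cytoplasm and nucleus. If ORFV119 accumulates mainly late, staining should be weak or undetectable at the earliest times and well developed by 16 to 24 hours.

Could autofluorescence or nonspecific antibody binding obscure the comparison? Primary cells give some background, and cells rounded by infection can look slightly brighter. However, autofluorescence is usually modest in the Alexa Fluor 594 channel, and both cultures receive the same block, antibodies and confocal settings. Background would have to rival the staining of an accumulated viral protein to matter, and nothing here suggests that it would.

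At 24 hours, the infected cultures should therefore show clearly stronger red fluorescence, concentrated in the infected cells and varying somewhat from cell to cell, while mock cultures should show blue DAPI-stained nuclei with only faint red background.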